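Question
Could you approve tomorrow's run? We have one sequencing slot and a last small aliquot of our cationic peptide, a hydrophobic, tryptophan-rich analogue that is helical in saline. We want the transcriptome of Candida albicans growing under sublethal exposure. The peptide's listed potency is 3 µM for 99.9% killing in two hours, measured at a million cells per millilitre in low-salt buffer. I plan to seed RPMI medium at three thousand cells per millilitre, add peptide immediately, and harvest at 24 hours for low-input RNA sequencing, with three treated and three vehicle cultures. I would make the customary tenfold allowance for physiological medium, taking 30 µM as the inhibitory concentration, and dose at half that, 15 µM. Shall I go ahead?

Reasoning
The proposed dose is sublethal only if the potency transfers between two quite different assays, so it helps to follow the peptide into the culture.

It first meets RPMI, which has physiological salt but, as described, no serum to bind it. Salt weakens the electrostatic attraction on which many cationic peptides depend, and that is the basis of the tenfold allowance. However, a hydrophobic, tryptophan-rich peptide that remains helical in saline can insert into membranes with much less electrostatic help. It may lose little activity, and 15 µM is five times a concentration that killed almost everything.

It next meets the cells. There are about 330 times fewer than in the potency assay, so each is offered roughly 1,700 times more peptide. Killing will not scale by that factor, since free concentration also matters, but cells that bind peptide normally protect one another by depleting it, and that protection is largely gone. The listed figure also describes 99.9% killing, so growth inhibition could begin well below it.

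Adsorption to plastic could reduce the dose, but cannot be trusted to remove the right amount. Fungal proteases offer little rescue, because so few cells are present during the decisive first hours. Immediate addition also leaves no time for the population to grow.

A 99.9% kill would leave three cells per millilitre. At 24 hours there could be no usable RNA, or only the descendants of rare survivors. Low-input library preparation might turn the latter into convincing data about regrowth after killing.

The run is not approved at a single dose of 15 µM, which is more likely to be lethal than suitably sublethal, although that remains a prediction. The same peptide should instead supply triplicate twofold dilutions from 7.5 µM down to about 0.1 µM, in the planned medium, vessels and inoculum. At unchanged volumes, the whole series consumes slightly less than the original plan. At harvest, the highest dose showing substantial but measurably reduced growth should be sequenced alongside the vehicle cultures, so the single slot is spent on cells seen to be growing under exposure.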